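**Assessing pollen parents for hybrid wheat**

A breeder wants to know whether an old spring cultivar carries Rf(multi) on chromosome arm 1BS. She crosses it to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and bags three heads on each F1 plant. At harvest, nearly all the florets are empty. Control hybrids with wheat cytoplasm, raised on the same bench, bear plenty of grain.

All these observations come from the F1, a generation in which a sound restorer can go unseen even when controls are fertile. The allele should be judged after backcrossing.

Cross the F1, as female, to the 1RS.1BL maintainer. Genotype the offspring, retain those with 1B + 1RS.1BL, and measure bagged seed set alongside a single-dose restorer. Although dosage is unchanged, fertility is likely to return to around 2 seeds per spikelet, demonstrating function. Because this expectation rests on little evidence, test every candidate, and verify lasting sterility through further backcrosses and a different tester.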